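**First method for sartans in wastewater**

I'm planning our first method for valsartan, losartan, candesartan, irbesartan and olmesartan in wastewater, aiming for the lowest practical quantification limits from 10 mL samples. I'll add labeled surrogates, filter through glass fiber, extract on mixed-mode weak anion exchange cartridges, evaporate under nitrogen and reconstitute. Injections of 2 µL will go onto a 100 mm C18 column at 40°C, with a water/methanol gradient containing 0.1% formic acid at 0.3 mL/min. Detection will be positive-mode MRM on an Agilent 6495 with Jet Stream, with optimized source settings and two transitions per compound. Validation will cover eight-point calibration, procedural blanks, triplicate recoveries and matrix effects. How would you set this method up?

These five compounds differ considerably in polarity, so loss of olmesartan during extraction is an initial concern. All carry an acidic tetrazole, however, and three also have a carboxyl group. Mixed-mode weak anion exchange should therefore retain them with the usual mildly acidic loading and release them in ammoniacal methanol. Filter and evaporation losses are covered by adding surrogates first, and the recovery tests should expose serious losses.

Wastewater extracts will suppress ionization more than clean calibrants do. Each compound's own coeluting labeled analogue should largely correct this, and the planned matrix tests should reveal poor tracking. Correction of a ratio does not restore lost signal, though, so solvent standards could suggest quantification limits that real samples cannot achieve. Native sartans also make truly blank wastewater difficult to find.

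Positive mode is reasonable despite the acidic groups, because all five have sites that can be protonated. The 2 µL injection sacrifices some signal, but it protects early peak shape, and a larger volume would also introduce more matrix. The less examined choice is the additive. Formic acid should give good chromatography, but source tuning cannot establish whether it gives the best ion yield. Dilute ammonium fluoride can improve electrospray response even in positive mode, although it would also shift retention and could raise the background along with the analytes.

I would keep the extraction, column and detection scheme, with two modest precautions given the aim of low limits. Before validation, compare formic acid with roughly 0.5 mM ammonium fluoride, used separately and within the column's specifications, and switch only if signal-to-noise improves in wastewater extracts. Then establish quantification limits in extracted wastewater, using low-level labeled analogues where native concentrations interfere. I am fairly confident that the method will work as drafted, and much less sure that fluoride will improve it.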